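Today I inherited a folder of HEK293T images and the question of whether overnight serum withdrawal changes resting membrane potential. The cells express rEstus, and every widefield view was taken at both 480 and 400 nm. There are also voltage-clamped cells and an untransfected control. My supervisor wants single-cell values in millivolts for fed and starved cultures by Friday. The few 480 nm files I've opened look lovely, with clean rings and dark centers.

Those dark centers could still hold voltage-insensitive sensor that lights up at 400 nm. Averaging whole cells would then push each toward depolarization by its own amount, and my untransfected control has no sensor to subtract. So I'll trace narrow rings at 480 nm, drop any arcs touching internal 400 nm spots, and take background-corrected F480/F400 on exactly those pixels. The clamped cells get the same treatment before I convert to millivolts. Since the evidence here is only qualitative, I'll also thicken the rings inward. A falling ratio tells me to stay thin.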